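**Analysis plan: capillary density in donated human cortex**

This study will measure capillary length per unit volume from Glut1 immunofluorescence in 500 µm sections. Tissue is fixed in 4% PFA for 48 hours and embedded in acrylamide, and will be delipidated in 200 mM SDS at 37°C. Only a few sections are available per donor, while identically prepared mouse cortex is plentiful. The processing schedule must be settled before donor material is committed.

Delipidation should be set provisionally at 48 hours and finalized from Glut1 depth profiles. Transparency will not serve as the endpoint. In mouse cortex, Glut1 labels similarly after one or two days but less deeply after three, probably from epitope damage. Prolonged clearing could therefore make capillaries appear sparse despite normal surface staining.

1. Sections from three mice will be cleared for 24, 48 or 72 hours, with everything else held constant.
2. All will be stained for 18–24 hours and imaged throughout with the same settings.
3. Corrected signal in each plane will equal mean intensity inside the vessel mask minus mean intensity outside it.
4. The duration with the greatest half-maximum depth will be selected, unless brightness is substantially reduced. Epitope loss can lessen antibody depletion and imitate good penetration.

Support for these timings is limited and inconsistent across laboratories. Specificity and central labeling will therefore be verified in a human section after a full three-day stain. Any long-fixed specimens added later will require their own time series.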